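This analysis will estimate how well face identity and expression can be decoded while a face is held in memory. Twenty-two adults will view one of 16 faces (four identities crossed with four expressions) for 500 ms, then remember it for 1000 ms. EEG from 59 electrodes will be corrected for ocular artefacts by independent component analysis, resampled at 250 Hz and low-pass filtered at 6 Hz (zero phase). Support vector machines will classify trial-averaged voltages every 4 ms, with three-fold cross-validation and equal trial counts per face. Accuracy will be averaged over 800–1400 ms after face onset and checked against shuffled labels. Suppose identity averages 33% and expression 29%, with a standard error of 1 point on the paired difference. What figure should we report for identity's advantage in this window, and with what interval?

We will report an identity advantage of 4 percentage points, with a 95% confidence interval of about 1.9 to 6.1 points.

The estimate is 33% minus 29%. With 22 participants, the paired difference has 21 degrees of freedom, so the interval extends 2.08 standard errors either side. This corresponds to t(21) = 4.0 and a two-sided p just below 0.001. The accuracies can be subtracted directly because both are four-way classifications of the same balanced trials, with chance at 25%. Identity is therefore 8 points above chance and expression 4 points above, and each will be tested against its own shuffled-label distribution.

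A zero-phase 6 Hz filter spreads signals in time, which raises the question of whether activity from viewing the face leaks into the memory window. That spread is roughly 100–200 ms for a typical filter, however, and the window opens 300 ms after the face disappears and lasts 600 ms. Any leakage would be a faint tail at its beginning, too small to account for the average difference. The filter also makes neighbouring time points strongly correlated, but this does not narrow the interval artificially, because each participant contributes just one window-averaged difference.

The result will read: "For these faces, identity was decoded more accurately than expression from 800 to 1400 ms after onset (33% versus 29%; difference 4.0 percentage points, 95% CI 1.9 to 6.1)."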